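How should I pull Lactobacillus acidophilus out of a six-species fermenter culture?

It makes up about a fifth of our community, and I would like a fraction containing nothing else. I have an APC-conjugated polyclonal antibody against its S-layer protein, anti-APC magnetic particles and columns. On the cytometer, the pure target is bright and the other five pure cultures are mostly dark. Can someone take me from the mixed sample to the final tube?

Put a short trypsin digestion between bead binding and the column. Your pure cultures show specificity, but in a mixture other species can stick to the target and get captured with it. Column washes leave them attached, and a strainer or second column is unlikely to help. Trypsin can free them while sparing fluorescence and magnetic retention.

1. Stain with your antibody for 15 minutes at room temperature, then wash, spinning at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL anti-APC particles and hold at 4 °C for 15 minutes.
3. Wash in separation buffer with the same spin. Draw off all the liquid, since leftover serum inhibits the enzyme.
4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA and give them 15 minutes at 37 °C. This is what detaches the neighbours.
5. Apply to a conditioned column in the magnet. Save the flow-through and wash three times with separation buffer.
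6. Remove the column from the magnet and elute your cells in 500 µL buffer.

Experience with this is limited to one strain and one antibody, so on your first attempt leave half the labelled sample undigested. Run both eluates and flow-throughs on the cytometer, and look for surface staining under the microscope. You want fewer dark events in the digested eluate with similar target recovery. Shorten the digestion if recovery suffers.

Draw your gates from the pure cultures, because polyclonals can stain a minority of other cells dimly. Finally, plate and sequence the eluate. A bright target with another species attached registers as one positive event, so cytometry alone can overstate purity.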